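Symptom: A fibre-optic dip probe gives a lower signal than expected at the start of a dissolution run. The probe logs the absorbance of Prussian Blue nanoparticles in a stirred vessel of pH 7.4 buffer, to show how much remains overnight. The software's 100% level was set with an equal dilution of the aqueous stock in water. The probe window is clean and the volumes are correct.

Reset the 100% level in the buffer itself. Moving from water to pH 7.4 blue-shifts the band and lowers it by around a fifth within seconds. Acid reverses this change, whereas real decomposition takes hours.

Blank the probe in particle-free buffer at the run temperature, add stock, and record A(0) once mixed, within a minute. Keeping wavelength and pH constant, report 100 × A(t) / A(0). If the early trace falls quickly, extrapolate it back to mixing. Measure A(0) for every run, because the step may differ between formulations.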